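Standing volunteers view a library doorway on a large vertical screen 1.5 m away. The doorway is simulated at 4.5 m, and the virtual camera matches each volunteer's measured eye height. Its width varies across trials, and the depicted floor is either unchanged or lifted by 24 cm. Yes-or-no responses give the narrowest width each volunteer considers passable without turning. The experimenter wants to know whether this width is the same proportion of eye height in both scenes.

Begin with projection. For screen distance d and simulated doorway distance D, a length L at the doorway occupies Ld/D on the screen. Geometric eye height G is camera height minus floor rise, so the doorway base appears Gd/D below the vanishing point.

Now let perceived eye level lie a signed screen distance s above the vanishing point. Its distance above the base is h = Gd/D + s, giving subjective eye height:

H = hD/d = G + sD/d.

If critical width follows experienced eye height, A = kH for some personal constant k. Therefore:

A/G = k[1 + sD/(dG)].

The geometric ratio can thus change even under perfect scaling. The offset s can be substantial in either direction, and it can increase with the floor, cancelling roughly a quarter to half of the lift. It must be measured for each person in each scene.

1. After the passability trials, present both scenes again with the same posture and viewing geometry, holding the doorway at 90 cm.
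2. Ask the volunteer to move a thin horizontal line to their perceived eye level.
3. Average six to ten settings per scene, half begun at the top and half at the bottom. Randomize scene order and add a blank screen to expose biases unrelated to the scene.
4. Measure h from that condition's doorway base. Here D/d = 3, so H = 3h. Record s separately, since eye level can rise while H falls.
5. Calculate A/H and A/G using lengths throughout, and compare each across floors within participants, with confidence intervals.
6. Calculate (ΔA/A)/(ΔH/H) and (ΔA/A)/(ΔG/G), using the unchanged floor as baseline. A value of one indicates full scaling.

Report both ratios, because the premise A = kH rests on little evidence and these comparisons are your check on it. Other size cues, such as floor texture, may explain remaining differences. Geometric height sometimes suffices in real rooms, while a nonimmersive desktop display may produce no eye-height effect.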